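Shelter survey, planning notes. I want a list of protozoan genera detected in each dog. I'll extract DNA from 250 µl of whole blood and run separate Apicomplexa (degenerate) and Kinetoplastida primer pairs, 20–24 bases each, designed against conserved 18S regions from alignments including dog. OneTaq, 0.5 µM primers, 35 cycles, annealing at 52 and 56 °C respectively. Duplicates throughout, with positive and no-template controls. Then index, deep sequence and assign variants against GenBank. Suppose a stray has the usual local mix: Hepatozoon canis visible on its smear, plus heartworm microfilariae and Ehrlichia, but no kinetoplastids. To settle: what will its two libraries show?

I first wonder what else these primers could copy, since degeneracy, 52 °C annealing and 35 cycles tolerate some mismatch. Ehrlichia has 16S rather than 18S, so two well-placed priming sites are improbable. Heartworm and dog do have 18S, but dog was considered in the design, and primers that discriminate against it will probably also disfavour a nematode. To hide Hepatozoon, either would have to amplify efficiently enough to swamp a matched, multicopy target abundant enough to see on a smear. I think that unlikely, and minor products would be identified by sequence.

Then I consider the handling. Haem and carried-over anticoagulant can inhibit Taq, but ordinary extraction removes most of both. Indexing and pooling can move a few reads between samples, which matters most in a library with no true template. I would therefore compare trace kinetoplastid reads with the no-template controls and require agreement between duplicates.

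I expect the Apicomplexa library to be dominated by Hepatozoon canis. The Kinetoplastida reaction should give little or no proper product, and its library few usable reads, perhaps primer dimers and stray off-target sequences, with no credible kinetoplastid. Heartworm and Ehrlichia should contribute little or nothing. I would list Hepatozoon alone for this dog.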